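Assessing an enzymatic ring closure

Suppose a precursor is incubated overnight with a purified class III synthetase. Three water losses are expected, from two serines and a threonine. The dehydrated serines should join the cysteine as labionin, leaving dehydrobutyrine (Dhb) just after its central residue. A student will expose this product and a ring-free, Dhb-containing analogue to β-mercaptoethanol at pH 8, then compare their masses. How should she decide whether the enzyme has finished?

She needs structural evidence. In at least one scaffold, Dhb at this position readily adds the thiol, mostly within five hours, while its linear counterpart stays unreacted. A 78.01 Da gain therefore proves neither leftover dehydroalanine nor failed closure, even beside a blank control.

She should check her own product by treating a separate portion with iodoacetamide, where +57.02 Da reveals free cysteine. Hydrolysis, derivatization and LC-MS will then separate labionin from the equal-mass alternative, lanthionine plus dehydroalanine. If she finds only labionin and no free cysteine, she should score the reaction as finished.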